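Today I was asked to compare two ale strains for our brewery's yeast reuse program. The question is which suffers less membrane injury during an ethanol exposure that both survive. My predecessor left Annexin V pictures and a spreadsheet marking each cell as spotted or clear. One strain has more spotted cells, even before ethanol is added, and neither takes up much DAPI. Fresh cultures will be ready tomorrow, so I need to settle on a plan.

I should add Calcofluor white and count only Annexin V patches that lie outside ring-shaped bud scars. Old division sites expose phosphatidylserine in unstressed yeast, so the spreadsheet may just be telling me which culture has more mothers. That background could run to tens of percent. Subtracting it would miss new wounds on already spotted cells and ignore any shift in the proportion of mothers.

1. I'll set up ethanol and mock cultures of each strain.
2. I'll soften the walls with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol for 60–90 minutes at room temperature. Each strain needs its own timing, so that the probe gets in and the scars survive.
3. I'll label with red Annexin V for 20 minutes, add Calcofluor, and image both colors from the top of each cell to the bottom.
4. I'll judge each patch by the chitin beneath it. Rings are scars, so those patches go. Spots mark wounds, so those patches stay. This step matters most, since masking all chitin would erase real injuries.
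5. My score will be 100 × (cells with at least one non-scar patch) / (all cells scored), compared with each strain's own mock. Burst and evenly stained cells get separate columns.

The scar signal has not been widely confirmed. I'll check that mock patches mostly fall on rings in these strains and that ethanol's extra patches fall on spots.

I also need to redo the dye test, because repair driven by calcium seems fast enough to conceal most wounds. Undigested cells will spend 15 minutes in DAPI medium alone, with ethanol, with 20 mM EGTA, or with both. If only the pairing gives high uptake, that points to wounding and quick resealing. Local Pkc1-GFP recruitment at the cortex would add support if we can tag these strains.

EGTA might sensitize the cells, so I'll base the ranking on phosphatidylserine exposure outside scars, without claiming to have counted every cell ever injured.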